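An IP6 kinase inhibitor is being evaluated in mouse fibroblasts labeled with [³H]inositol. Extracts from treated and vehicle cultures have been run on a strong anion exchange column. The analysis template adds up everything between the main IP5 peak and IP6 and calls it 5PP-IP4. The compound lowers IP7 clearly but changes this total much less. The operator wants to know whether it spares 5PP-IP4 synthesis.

**Likely cause:** The window spans two peaks that can respond oppositely. Removing IP6K activity can raise the earlier one, I(2,3,4,5,6)P5/I(1,2,4,5,6)P5, while sharply lowering the later one, which contains 5PP-IP4. That later peak can be mostly IP6K-dependent in resting cells, but an unidentified species appears to co-elute and keeps it above baseline.

**Remedy:**

1. Run standards for both peaks, and collect fractions narrow enough to split the window.
2. Label vehicle cultures, treated cultures and cells lacking every expressed IP6K together. Verify that the null cells have no detectable IP6K3, IP7 or IP8.
3. Normalize each peak to lipid counts in at least three experiments.
4. For the later peak, divide null by vehicle to obtain R. The share an inhibitor could remove is about 1 − R.
5. Judge the treated cultures against the null level, since even complete inhibition may leave counts.

**Limits:** If the unidentified material increases in null cells, the removable share is underestimated. This pattern has narrow support in human cells, so establish the floor in your fibroblasts.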